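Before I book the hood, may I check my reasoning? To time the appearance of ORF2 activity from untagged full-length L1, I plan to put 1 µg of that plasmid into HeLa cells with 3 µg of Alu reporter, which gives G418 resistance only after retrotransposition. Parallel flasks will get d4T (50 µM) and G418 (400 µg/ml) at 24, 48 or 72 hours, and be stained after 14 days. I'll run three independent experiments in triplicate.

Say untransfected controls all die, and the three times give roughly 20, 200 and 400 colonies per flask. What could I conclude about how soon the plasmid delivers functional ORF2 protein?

A colony requires ORF2 to have copied the Alu RNA into the genome before d4T took effect, so the question is whether anything else could produce the 20 early colonies.

HeLa cells express some L1 of their own, and untransfected controls cannot reveal its contribution because they lack the reporter. However, Alu reporters without a supplied driver ordinarily give few or no colonies in HeLa. Endogenous activity would need to yield nearly 20 within a day to overturn the reading, which is unlikely. A reporter plus empty vector flask would confirm this.

The drugs also blur the cutoff. Because d4T must be phosphorylated, inhibition lags behind addition, but probably by only hours. Escape would have to reach roughly 5% of the 72-hour yield to explain the early count. That is unlikely at 50 µM, a strongly inhibitory dose, and adding d4T at transfection would measure it.

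G418 also inhibits translation, so it could kill cells carrying fresh insertions before they make enough resistance protein. Killing is slow, however, and any such loss would lower the early count, making ORF2 appear later than it really does.

The reasonable conclusion is that the plasmid supplies functional ORF2 within about 24 hours in at least some cells, with most scored events accumulating over the next two days. This is an approximate upper limit on first appearance, since Alu transcription, splicing and insertion also take time. The counts do not measure ORF2 abundance, and locating its onset would require earlier time points.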